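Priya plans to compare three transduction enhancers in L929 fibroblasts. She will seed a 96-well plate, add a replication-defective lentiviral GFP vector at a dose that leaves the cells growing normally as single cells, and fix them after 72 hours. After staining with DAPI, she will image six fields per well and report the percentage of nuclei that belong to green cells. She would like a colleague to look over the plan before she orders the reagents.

The plan is sound. The case in which I would question a GFP-only score is a reporter virus that fuses and kills its host cells. In L929 cells infected with MHV-A59-GFP, for instance, some syncytia appear as clusters of nuclei with no green signal, probably because dying cells lose GFP. Nobody can yet put a frequency on that, but it is a reason to detect syncytia from DAPI in such an assay.

Priya has the same cell line and the same fluorophore, but her vector cannot replicate, and her cells stay separate and keep growing. She has no wave of fusion and lysis to hide expressing cells. The fraction of green cells is the measurement she wants, and she can get it in the usual way.

1. Seed all wells equally, at a density that leaves the cells easy to separate in images at 72 hours.
2. Give each enhancer the same vector dose in replicate wells. Include untransduced wells, vector-only wells and wells with each enhancer alone.
3. Use a dose that leaves plenty of cells negative, so that an improvement has room to show.
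4. Fix and stain all wells together, then image them with identical settings.
5. Segment the nuclei from DAPI and measure GFP in a small region covering each nucleus and its surrounding cytoplasm.
6. Set the positive threshold from the untransduced wells, and confirm that the enhancers alone don't push cells above it.
7. Calculate 100 × GFP-positive cells ÷ total nuclei for each well, and report the nuclear count alongside it.

She should repeat the plate on separate days and compare each enhancer with the vector-only wells. A syncytium detector would add nothing here, so she can order the reagents and proceed with GFP and nuclear counts.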